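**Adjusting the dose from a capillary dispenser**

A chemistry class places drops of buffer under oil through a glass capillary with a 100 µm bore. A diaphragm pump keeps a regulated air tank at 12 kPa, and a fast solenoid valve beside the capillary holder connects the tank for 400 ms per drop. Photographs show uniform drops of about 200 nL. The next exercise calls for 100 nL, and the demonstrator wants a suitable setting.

The usual way to shrink a dose is to reduce the pressure, which can backfire when a brief pulse has to start the pump itself. A weakly driven motor is probably slow to overcome the capillary threshold, so it fires reliably only with longer pulses and larger drops. Such injectors make their smallest repeatable drops at full pressure and about 10 ms or less.

Here, however, the tank is already pressurized, and the valve stays open far longer than the pressure takes to arrive. Motor spin-up plays no part, and ordinary steady-flow scaling applies.

Take volume as approximately proportional to (P − 2γ/R) × t, where P is gauge pressure, γ is interfacial tension, R is meniscus radius and t is open time. If γ is 0.05 N/m and R is 50 µm, the threshold is 2 kPa. Halving the remaining 10 kPa gives a regulator setting of 7 kPa, still at 400 ms. Photograph several drops beside a scale and adjust the regulator until they measure about 576 µm across, which corresponds to 100 nL.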